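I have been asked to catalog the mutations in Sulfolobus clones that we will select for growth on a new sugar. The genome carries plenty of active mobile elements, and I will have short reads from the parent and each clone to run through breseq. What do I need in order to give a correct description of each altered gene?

I need to watch for 1→2 duplications about as long as an insertion sequence's target site. In Halobacterium, breseq calls of roughly 8–11 bp can represent whole elements of a kilobase or more, with only the duplicated target displayed. That behavior is untested in Sulfolobus, but with active elements my default should be "probable insertion." Taking the printed size literally could leave me wrong a hundredfold. I will order flanking primers for each new call of target-site length, compare the PCR product with the reference size, and Sanger-sequence it before describing the gene.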